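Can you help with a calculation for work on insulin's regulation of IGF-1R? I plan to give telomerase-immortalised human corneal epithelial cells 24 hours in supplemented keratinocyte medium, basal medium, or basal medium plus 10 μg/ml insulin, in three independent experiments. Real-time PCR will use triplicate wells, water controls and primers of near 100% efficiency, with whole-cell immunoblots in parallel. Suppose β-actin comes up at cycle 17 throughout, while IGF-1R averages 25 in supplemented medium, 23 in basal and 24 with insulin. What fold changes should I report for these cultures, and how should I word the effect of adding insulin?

Relative to supplemented medium, report IGF-1R mRNA as 4-fold in basal medium and 2-fold in basal medium plus insulin. Adding insulin therefore halves the level seen in basal medium alone.

You could write: "In telomerase-immortalised human corneal epithelial cells, IGF-1R mRNA was approximately fourfold higher after 24 hours in basal medium than in supplemented medium. Including 10 μg/ml insulin partially attenuated this increase, giving levels about 50% lower than in basal medium but still twice those in supplemented medium."

The figures come from subtracting the β-actin cycle from the IGF-1R cycle, which gives ΔCt values of 8 in supplemented medium, 6 in basal and 7 with insulin. With supplemented medium as the calibrator, the ΔΔCt values are 0, −2 and −1. Your primers roughly double the product each cycle, so fold change is 2 raised to the power of −ΔΔCt, giving 1, 4 and 2. Comparing insulin directly with basal medium gives a ΔΔCt of +1, or 0.5-fold. The constant β-actin cycle means that none of these differences comes from a shifting reference.

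Immortalisation can alter growth factor signalling, which would matter if you were claiming the same response in normal cornea. Here you are describing these cultures, and all three conditions use the same line, so it changes neither the calculation nor the wording.

Average the triplicate wells within each experiment and treat the three independent experiments as your replicates. Run the statistics on the ΔCt values, keeping conditions matched by experiment, and convert the means and confidence limits to fold changes afterwards. "Partially attenuated" fits because insulin is present throughout the 24 hours and leaves the transcript above the supplemented level. These numbers describe mRNA, and your parallel immunoblots will show whether the protein follows.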